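A tube of cow's blood sits at four degrees from morning until evening. It looks unchanged, but its neutrophils, short-lived defensive cells, are already entering programmed death. Test them that night and you will underrate both their survival and their activity in the animal.

Now picture a cell extract turning with beads in a cold room. Despite the usual inhibitors, a truncated protein in it can be destroyed, possibly by the proteasome, which those inhibitors barely restrain. It captures little of its partner, and gets labelled a poor binder. Both experimenters believe that they have stopped the clock, and both measure what happened afterwards.

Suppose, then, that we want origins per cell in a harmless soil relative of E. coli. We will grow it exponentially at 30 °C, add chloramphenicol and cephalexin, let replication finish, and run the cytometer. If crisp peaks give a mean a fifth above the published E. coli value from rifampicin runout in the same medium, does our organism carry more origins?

Once again we trust a treatment to hold things still for hours, and whatever it misses will proceed. Chloramphenicol is our refrigerator, and initiation is what might proceed. That would add chromosomes, and we would credit the species with a difference made by the drug. Hurrying, which rescues the blood, won't serve, because forks need time to finish.

In E. coli, chloramphenicol can allow origins to fire for longer than rifampicin does, probably because transcription survives. That can raise the count by about a quarter, with the peaks still crisp. The evidence is mixed even there, so for our organism it is a suspicion to test. Call the result an upper bound. Then split a culture between the two drugs, each with cephalexin, confirming that division stops and runout finishes. Start with 300 µg/ml rifampicin and 36 µg/ml cephalexin for four hours, and compare the species on rifampicin counts alone.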